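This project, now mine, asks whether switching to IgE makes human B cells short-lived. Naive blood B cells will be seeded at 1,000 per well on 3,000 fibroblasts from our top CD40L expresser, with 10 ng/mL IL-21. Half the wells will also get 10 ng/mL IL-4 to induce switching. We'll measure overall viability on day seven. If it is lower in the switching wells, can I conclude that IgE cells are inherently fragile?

I notice that the treatment used to create a cell state is being treated as equivalent to that state. An inducer can have costs of its own, and their size can depend on what else the cells are receiving. Holding those other inputs constant doesn't remove the dependence.

My inducer is IL-4, and it will arrive on top of intense CD40 stimulation. I should expect extra death from that combination, without knowing which cells are dying. A clash between division and switch-related DNA breaks might explain it, but that hasn't been tested. I could easily report a weakness of our recipe as a property of IgE cells.

So I couldn't draw that conclusion. With IL-21 and these feeders, a tenth of our IL-4 dose can reduce viability and yield, and high CD40L magnifies the effect. Wells meant only to supply cells should get none. For switching, I'll start with about 4,000 low expressers per well, which should support the first week better, and titrate a single dose at seeding from 0.1 ng/mL. I'll run the high clone at the same density, keep zero-IL-4 controls on both, and measure IgE-positive cells as well as live counts. If survival improves on low expressers at comparable switching, I'll attribute that part of the loss to the culture conditions.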